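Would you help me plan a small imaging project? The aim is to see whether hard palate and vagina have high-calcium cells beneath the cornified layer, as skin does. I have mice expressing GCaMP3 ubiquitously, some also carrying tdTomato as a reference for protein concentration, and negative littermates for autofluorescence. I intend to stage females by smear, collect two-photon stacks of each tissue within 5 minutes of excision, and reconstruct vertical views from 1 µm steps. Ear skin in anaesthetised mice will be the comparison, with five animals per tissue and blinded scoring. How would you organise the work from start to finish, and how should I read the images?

GCaMP3 brightness reflects calcium, but also indicator concentration and pH. Without any high-calcium cells, keratin autofluorescence or concentrated protein could still produce a bright band. The former would appear in negative littermates, and the latter would brighten tdTomato too, so the controls cover both. Acidity quenches GCaMP, so a dark cornified layer need not mean low calcium.

Excision could also create or erase signals. However, injury responses should concentrate near cuts and spread or fade, while five minutes without blood is unlikely to exhaust these glycolytically capable epithelia. Neither readily produces stable bright cells confined to one layer far from the edges. Imaging an identically excised ear checks this cheaply.

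The work should begin with live ear, establishing settings and the reference pattern, followed by excised ear and negative tissues. Females should be smeared on the imaging day, with oestrus used for the main comparison because the vagina is then cornified. Each tissue should be excised individually, kept moist in physiological buffer, mounted epithelial side towards the objective without compression, and imaged centrally. Vertical reconstructions then allow background-corrected green-to-red ratios to be scored against depth below the cornified layer.

Cells just beneath that layer which exceed autofluorescence and have higher ratios than their neighbours should be read as high-calcium cells like those in skin. A flat ratio with good tdTomato signal and a positive ear indicates no comparable population, while brightness confined to cut edges indicates injury.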